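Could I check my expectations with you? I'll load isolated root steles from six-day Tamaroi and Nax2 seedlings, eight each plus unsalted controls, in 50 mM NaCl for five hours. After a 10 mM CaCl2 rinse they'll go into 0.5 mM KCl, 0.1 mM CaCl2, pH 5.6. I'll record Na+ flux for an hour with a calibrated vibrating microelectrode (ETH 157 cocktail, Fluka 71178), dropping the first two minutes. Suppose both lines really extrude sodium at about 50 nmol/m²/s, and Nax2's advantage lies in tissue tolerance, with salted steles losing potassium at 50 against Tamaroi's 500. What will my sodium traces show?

I start with what the electrode senses. ETH 157 discriminates only weakly against potassium, with a selectivity coefficient of roughly 0.4. That is tolerable when sodium dominates, but this bath has 0.5 mM potassium and no added sodium. Calibration with sodium standards will not stop a potassium gradient from being read as a sodium gradient.

How much would that add? Sodium diffuses about two thirds as fast as potassium, so each unit of potassium efflux should appear as roughly 0.25 to 0.3 units of sodium efflux. Tamaroi's 500 would add around 140 nmol/m²/s, well above the real signal, while Nax2's 50 would add around 14. Unsalted controls cannot correct this, because they lack the salt-induced potassium leak.

I also wonder about sodium and calcium washing out of the cell walls after the rinse. That could inflate the early readings beyond the two discarded minutes, but it should fade and be similar in both lines.

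So I expect the traces to show apparent sodium efflux of roughly 190 nmol/m²/s in Tamaroi and 65 in Nax2, with controls near zero. The exact values depend on calibration, but Tamaroi will falsely look like the better extruder by about two- to threefold, with its trace following its potassium loss. I would use a more selective calixarene-based sodium sensor, checked against potassium and calcium in this bath, or measure sodium released into the bath by flame photometry or ICP. Simultaneous potassium recording with measured selectivity would allow an approximate correction.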